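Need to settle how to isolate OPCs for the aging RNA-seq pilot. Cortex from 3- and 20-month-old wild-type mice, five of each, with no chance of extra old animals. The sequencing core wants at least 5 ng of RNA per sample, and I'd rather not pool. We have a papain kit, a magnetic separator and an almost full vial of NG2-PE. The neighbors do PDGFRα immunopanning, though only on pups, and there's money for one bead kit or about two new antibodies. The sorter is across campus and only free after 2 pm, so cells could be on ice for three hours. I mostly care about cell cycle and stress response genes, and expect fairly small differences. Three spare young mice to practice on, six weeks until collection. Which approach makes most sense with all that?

I'd use PDGFRα (CD140a) magnetic beads. They avoid the long, variable wait and sorting stress that could swamp your small differences. NG2 also captures pericytes and is protease sensitive, while adapting pup panning to old cortex is risky with three practice mice.

1. Ask the core now about a low-input protocol. At roughly 1 pg per cell, 5 ng needs at least 5,000 cells, so aim for 10,000 to 20,000 and expect poorer recovery from old mice.

2. Perfuse with cold buffer, take both cortices and trim off white matter consistently. Digest in papain for about 30 minutes at 37°C, with actinomycin D (5 µg/mL) to limit induced stress genes. Triturate gently and keep everything cold afterward.

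3. Strain at 70 µm and remove myelin with roughly 22% Percoll, since it clogs columns. Fc block, label according to the kit, and use a second column if purity needs it.

4. Lyse immediately and freeze at −80°C. Extract all ten together with a micro kit and DNase, and measure on a Pico chip.

5. Use the first spare mouse to check yield and epitope survival, shortening digestion if labeling is weak. Use the second to refine purity, with qPCR for Pdgfra and Sox10 against Cx3cr1, Pdgfrb, Col1a1 and Mbp. Remove meninges carefully, as fibroblasts also express PDGFRα. Make the third a full rehearsal through the core's QC.

6. Collect one young and one old mouse per session, alternating order, at the same time of day. Include session in the analysis, and check contaminant markers before believing an age effect, since extra microglia can mimic a stress response.

If bead purity stays poor, sort NG2-PE cells into lysis buffer, excluding CD45 and CD13 with borrowed antibodies. If only yield is low, change the library prep rather than pool. With five per group, gene set testing will be more sensitive than individual genes.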